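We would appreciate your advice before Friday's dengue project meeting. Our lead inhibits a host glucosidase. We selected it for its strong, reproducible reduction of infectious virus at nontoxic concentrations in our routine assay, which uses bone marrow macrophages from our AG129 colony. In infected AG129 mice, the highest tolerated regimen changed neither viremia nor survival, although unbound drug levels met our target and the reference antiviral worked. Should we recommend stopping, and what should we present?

Yes, recommend stopping this regimen, provided the estimates are precise enough to exclude the benefit you wanted.

The detail that settles my main concern is the source of your assay cells. A host-directed compound can fail in AG129 mice simply because it needs the interferon receptors they lack. The warning sign is a drug that works in wild-type macrophages but loses activity in AG129 macrophages, and normally I would request that comparison before a decision. Your lead was selected for working in AG129 cells. It has already shown that it can inhibit dengue without those receptors, so you can assess the animal outcome conventionally.

Prepare the presentation in this order.

1. Show the macrophage concentration-response curve beside the viability curve, and label the strain. This establishes that the mice were a reasonable place to look for the activity you had measured.
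2. Plot unbound exposure over the dosing interval against the concentration that gave 90% inhibition in those cells. Include tissue levels if you have them, because the negative result is only as convincing as the exposure behind it.
3. Report the difference in mean log10 viremia on the prespecified day, with its 95% confidence interval. Put the reference antiviral on the same figure.
4. Present Kaplan-Meier curves, a log-rank test, and a hazard ratio with its interval. Avoid interpreting a small shift in median survival as benefit or harm by itself.
5. Summarize the tolerability findings that prevent a higher dose.
6. Set the intervals against your advancement criteria. If they exclude the required benefit, call it a no-go. If they are too wide, say that precision is the remaining issue.

Poor delivery to infected tissues or weak activity in other cell types could explain the gap between culture and animal. Those questions may guide a backup compound, but they need not delay Friday's decision.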